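A mouse testis examined long after an induced gene deletion can suggest that the deletion barely worked. In fact, sperm precursors may lose the protein within days, die and probably go unreplaced, leaving cells that escaped. More generally, a system that keeps changing can dispose of the very state we hoped to measure.

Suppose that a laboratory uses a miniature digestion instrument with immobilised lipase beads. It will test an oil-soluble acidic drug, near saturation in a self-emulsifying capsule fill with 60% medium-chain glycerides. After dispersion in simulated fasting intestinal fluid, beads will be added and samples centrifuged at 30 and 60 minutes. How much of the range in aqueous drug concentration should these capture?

Both readings come long after the starting signal, leaving time for an early state to vanish. Adding beads is the counterpart of deleting the gene, and drug displaced from the watery phase is the counterpart of the deficient cells. Those cells die, whereas the drug may come back, but either way the late observer sees too little change. The laboratory may well report too narrow a range.

With conventional pancreatic extract, such fills can give their highest concentration before digestion, when tiny droplets count as aqueous. The lowest can follow within minutes, as drug enters a dense oil and precipitate from which it partly returns.

Beads may digest at a different pace, so the dip and its timing need checking. Sample just before adding them and about 5 minutes afterwards, stopping lipase immediately. In a pilot, also sample at 10, 15, 30 and 60 minutes, and move the low sample to wherever the minimum falls.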